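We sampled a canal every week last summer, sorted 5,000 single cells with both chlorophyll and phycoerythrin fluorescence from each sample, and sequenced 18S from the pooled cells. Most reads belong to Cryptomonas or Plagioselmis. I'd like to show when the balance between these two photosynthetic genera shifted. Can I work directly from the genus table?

Yes, you can. Genus labels can mislead with DNA from whole water, where cryptophytes lacking chloroplasts apparently remain among photosynthetic genera after CRY1 and Goniomonas are dropped. Your cells were selected for pigment fluorescence before sequencing, so they have already been screened for plastids. After routine quality control, divide Cryptomonas reads by the combined reads of both genera for each week. Plot that fraction by date and look for a sustained change. Report it as a read share within the sorted population, since 18S copies per cell differ between taxa.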